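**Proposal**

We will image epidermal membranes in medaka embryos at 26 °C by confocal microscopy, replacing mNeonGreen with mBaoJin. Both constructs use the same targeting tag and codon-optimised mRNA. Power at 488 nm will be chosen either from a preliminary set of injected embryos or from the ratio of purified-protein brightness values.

**Review**

The second route assumes that a figure survives a change of surroundings. It often preserves the old surroundings' advantages instead. An oxidant dose that bacteria survive in broth can prevent all colonies on agar, probably because scattered cells cannot consume it collectively.

Purified protein may be similarly flattering, leaving your membranes underexposed. In day-old zebrafish, mBaoJin is dimmer than mNeonGreen despite bleaching more slowly. Nobody knows why, so for medaka this is only a suspicion.

Take the first route. Co-inject each construct with equally tagged mScarlet3 mRNA, and image about 20 embryos each at your intended stage, using identical settings. Calculate background-subtracted green/red ratios, and divide mBaoJin's mean by mNeonGreen's. Divide your usual power by that result, then confirm that it restores your usual signal.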